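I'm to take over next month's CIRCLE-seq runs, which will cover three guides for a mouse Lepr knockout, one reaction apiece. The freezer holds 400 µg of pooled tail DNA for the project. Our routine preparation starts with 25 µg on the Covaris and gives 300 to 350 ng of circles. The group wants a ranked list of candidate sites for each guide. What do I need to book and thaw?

Sonication is the usual route, and its weakness is how much DNA it consumes, sometimes without delivering enough circles. With scarce tail DNA or poor yields, I would move to KAPA HyperPlus enzymatic fragmentation, which needs as little as about 3.5 µg per reaction.

Our preparations, though, already clear the required 250 ng, and three will use only 75 µg of our 400 µg. I have no shortage to solve. I'll book the Covaris, thaw three 25 µg aliquots, and cleave 250 ng of circles with each guide as usual.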